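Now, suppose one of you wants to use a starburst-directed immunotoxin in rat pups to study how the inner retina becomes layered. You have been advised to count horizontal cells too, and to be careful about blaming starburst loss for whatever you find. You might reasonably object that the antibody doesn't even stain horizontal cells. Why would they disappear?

They do disappear in developing ferret retina. A starburst immunotoxin takes out roughly ninety percent of them, as large a share as of its target, and the retina thins while most ganglion cells live on. The reason is unsettled. Living cells may take up a conjugate whose antibody fails to stain them after fixation. Or horizontal cells may die because the starburst cells are gone, in which case better targeting would not save them.

Your rats lie outside that evidence, so take neither selectivity nor an identical lesion for granted. Fortunately, counting detects the loss under either explanation. Cut sections from treated and saline-injected eyes and compare them at the same eccentricity. Use ChAT for starburst cells, Brn3a for ganglion cells and recoverin for photoreceptors. All three miss horizontal cells, so include calbindin and calretinin, and look for labeled somata where the inner nuclear layer meets the outer plexiform layer.

Build those counts and a thickness measurement into your first litter, and describe any altered layering as a result of the immunotoxin treatment.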